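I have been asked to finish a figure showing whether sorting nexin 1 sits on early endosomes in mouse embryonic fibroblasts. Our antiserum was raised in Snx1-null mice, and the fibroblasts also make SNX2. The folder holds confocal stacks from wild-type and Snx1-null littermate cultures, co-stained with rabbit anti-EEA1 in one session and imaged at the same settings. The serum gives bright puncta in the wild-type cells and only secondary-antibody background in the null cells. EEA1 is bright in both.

The step that matters most is comparing the two genotypes, and the folder already contains that comparison. The puncta disappear when SNX1 is removed from the same cell type under the same conditions, so I can read them as SNX1.

When would I have had reason to hesitate? A knockout mouse can make antibodies against relatives of the immunogen even though it expresses them, so the origin of our serum guarantees nothing. If these fibroblasts had little SNX1 and plenty of SNX2, which also occupies endosomes, I could get a convincing picture of the wrong protein. But then the puncta would persist in the null cells, and ours do not. This figure needs no adsorption or survey of family expression, and I will do the ordinary analysis.

First, I will check the stacks for saturation, channel misalignment and bleed-through, since each distorts overlap.

Next, I will outline individual cells without looking at how well the channels agree, and subtract background by one rule throughout. The null images give me a sensible threshold for the serum channel.

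Then I will make a mask of the EEA1-positive structures. For each cell, I will divide the above-threshold SNX1 intensity inside that mask by the above-threshold SNX1 intensity in the whole cell. Repeating this with the mask shifted within the cytoplasm will estimate chance overlap. Partial overlap would be reasonable, because proteins can occupy different parts of one endosome.

Finally, I will summarize by independent culture and show both genotypes with the same display range. If the overlap clearly exceeds chance, the legend will say that SNX1 localizes to early endosomes in these fibroblasts.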